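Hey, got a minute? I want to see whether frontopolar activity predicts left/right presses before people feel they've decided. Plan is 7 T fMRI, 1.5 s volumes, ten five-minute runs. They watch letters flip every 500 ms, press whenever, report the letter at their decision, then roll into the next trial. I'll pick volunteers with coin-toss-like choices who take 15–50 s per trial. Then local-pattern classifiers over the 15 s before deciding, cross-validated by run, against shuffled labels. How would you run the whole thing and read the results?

The first thing I'd weigh is the previous press. Its haemodynamic response lasts roughly 20–30 seconds, so it will overlap your window on shorter trials. However, it can only predict the next press if successive choices are related. With independent choices, even perfect decoding of the last press gives 50%. With 55% alternation and 70% decoding of the last press, you'd get only about 52%. Your selection largely handles this, provided coin-toss-like covers repeats and switches as well as overall balance.

Timing matters too. Letter reports are uncertain by perhaps half a second, which is small against a lead of several seconds, but temporal smoothing could pull movement signals backwards. Avoid it, and use only volumes completed before the reported decision.

I'd run it as planned, expecting roughly 80–100 trials per person. Predefine the frontopolar region, balance training classes, decode each time bin with one run held out, and permute within runs, correcting across bins. Confirm that choices remain independent in the scanner, and use post-press motor decoding as a positive control. Modest, reliable accuracy building towards the decision would mean that frontopolar activity carries information about the choice before reported awareness. It wouldn't show that the choice was already fixed.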